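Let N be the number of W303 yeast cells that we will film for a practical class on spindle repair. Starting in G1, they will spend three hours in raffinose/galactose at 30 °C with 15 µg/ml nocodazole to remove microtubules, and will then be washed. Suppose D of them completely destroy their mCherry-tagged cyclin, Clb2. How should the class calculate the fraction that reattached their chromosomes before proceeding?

Clb2 falls whenever its destruction enzyme, APC/C, is active. Attachment has a separate indicator, because the checkpoint protein Mad2 forms foci at unattached chromosomes. Thus D = C + F, where C cells start degradation clear of foci and F start with them. The fraction with evidence of recovery is (D − F)/N. In W303 handled this way, F exceeds half of D, so D/N is more than double that fraction.

To obtain F, record Mad2-GFP stacks in the same cells. Deconvolve, maximum-project and apply a Laplacian-of-Gaussian spot filter. Count cells whose peak, when Clb2 begins falling steadily, exceeds 1.1 times their maximum over the initial 20 minutes in G1. Verify the scoring with untreated cells and adjacent thresholds.

Missegregation can be lowered with extra Mad2 or the activation-impaired APC-A mutant. Either lengthens mitosis, and APC-A leaves numerous nuclei undivided.

A student asks, "What makes them start early, and would the answer change our calculation?"

They probably escape arrest before attachment finishes, but residual or unrelated spots could contribute. In either case, Clb2 cannot certify attachment in those cells. Report (D − F)/N and list F separately.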